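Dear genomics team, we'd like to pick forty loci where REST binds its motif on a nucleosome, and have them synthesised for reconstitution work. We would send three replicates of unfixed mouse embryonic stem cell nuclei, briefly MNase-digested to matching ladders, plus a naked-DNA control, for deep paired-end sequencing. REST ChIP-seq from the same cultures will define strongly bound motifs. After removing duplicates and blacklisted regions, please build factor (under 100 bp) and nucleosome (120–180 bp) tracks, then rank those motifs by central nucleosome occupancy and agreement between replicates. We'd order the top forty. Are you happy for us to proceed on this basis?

The nuclei differ from the naked-DNA control by carrying histones, but also by carrying REST and every other bound protein. The control can expose MNase sequence preference, yet it cannot identify what protected a fragment. In the proposed tracks, that identification rests entirely on length.

Across most of the genome, a 120–180 bp fragment is reasonably read as a nucleosome. Strongly bound REST motifs are a less safe case. REST recruits large corepressor assemblies, and brief digestion can leave flanking DNA untrimmed, so a complex containing no histones could yield fragments of that size, though findings on this are mixed across laboratories. A separate track below 100 bp does not ensure that all factor protection falls there. Ranking by central occupancy could then favour the very sites where a large REST complex has replaced the nucleosome.

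Matching ladders make unequal digestion an unlikely problem, and duplicate and blacklist filtering address amplification and mapping artefacts. Agreement between replicates offers no help with identity, however, because protection by REST would be reproducible too.

Even true nucleosomal signal leaves a second ambiguity. ChIP-seq and MNase-seq each average over many cells, so a motif could carry REST in some and a nucleosome in others, despite coming from the same cultures. A histone pull-down alone would not resolve this. Nor would reconstitution, since most DNA of sufficient length can be assembled into nucleosomes whatever its state in the cell. The selection needs evidence that REST and histones occupy the same short fragment.

The sequencing can proceed, but synthesis should wait for one addition: sequential REST and H3 immunoprecipitation from mononucleosome-sized chromatin, lightly crosslinked to retain REST, with IgG as the second-step comparison. Candidates whose motif-spanning fragments are enriched over that background should be ranked as proposed, and the rest set aside. If forty or more qualify, order the top forty; if fewer do, order only that smaller set.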